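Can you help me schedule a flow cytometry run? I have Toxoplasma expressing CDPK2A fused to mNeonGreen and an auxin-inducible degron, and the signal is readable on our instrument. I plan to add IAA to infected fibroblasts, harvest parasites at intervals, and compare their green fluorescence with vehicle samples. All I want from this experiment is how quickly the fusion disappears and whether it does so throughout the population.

Each parasite's green signal is the sum of its autofluorescence and the fluorescence of the fusion it still contains. As the fusion is degraded, the signal falls toward background, so your time course directly measures what you want to know.

This tag causes trouble when the question is what CDPK2A does for gliding. A line carrying it can glide poorly before induction and show no further decline with auxin, which is why functional work calls for a parental comparison and preferably an HA-degron line. You are measuring disappearance of the fusion itself, and depletion works in that fluorescent line. You need neither a gliding comparison nor a new tag.

1. Set up matched infected cultures for each time point, with IAA and vehicle. Include nonfluorescent parasites to establish background.
2. Use 500 µM IAA. A reasonable first schedule is 0, 15, 30, 60, 120 and 180 minutes. Stagger the additions so that all cultures are harvested together.
3. Chill the cultures, release the parasites mechanically, and filter out host debris. Keep handling times short and equal.
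4. Gate on single parasites and acquire every sample with the same settings.
5. Calculate the fraction of signal remaining as (IAA median − background median) / (vehicle median − background median).
6. Plot that fraction against time and read off when it reaches one half and when it levels out. If most of the loss precedes your first treated sample, add earlier points.
7. Inspect the histograms. A single peak moving toward background suggests uniform loss, while a persistent bright shoulder points to parasites that retain the fusion.
8. Repeat with three independent cultures, and report the timing with its variation between replicates.

Go ahead with the mNeonGreen line and your planned IAA-versus-vehicle time course.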